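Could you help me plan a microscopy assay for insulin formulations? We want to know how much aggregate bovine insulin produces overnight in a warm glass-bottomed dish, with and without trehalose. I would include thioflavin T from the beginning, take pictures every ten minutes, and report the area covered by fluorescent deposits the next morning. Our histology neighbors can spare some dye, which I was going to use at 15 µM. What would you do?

Most people would adopt a convenient dose and trust the images, but that leaves any effect of the dye inside the reported amount. With dilute, full-length p53 made in insect cells, 10 or 20 µM ThT during assembly lowers detected aggregation. For insulin this is a risk to test, and the 1 µM that suits p53 needs testing too.

For each formulation, incubate dishes with zero, 1 and 15 µM ThT, keeping the solvent equal. In the morning, photograph the dyed dishes. Rinse the attached deposits identically, put every dish into 1 µM ThT, and photograph them all right away. Deposits grown without dye must show clearly, because they are your benchmark.

Coverage that stays below the benchmark suggests inhibition. If 15 µM initially looked worse than 1 µM but now reaches the benchmark, that suggests the deposits were obscured. A dose passes for this endpoint if its original images were clear and its restained coverage matches.

Run the trehalose comparison at the lowest dose that passes in both formulations.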